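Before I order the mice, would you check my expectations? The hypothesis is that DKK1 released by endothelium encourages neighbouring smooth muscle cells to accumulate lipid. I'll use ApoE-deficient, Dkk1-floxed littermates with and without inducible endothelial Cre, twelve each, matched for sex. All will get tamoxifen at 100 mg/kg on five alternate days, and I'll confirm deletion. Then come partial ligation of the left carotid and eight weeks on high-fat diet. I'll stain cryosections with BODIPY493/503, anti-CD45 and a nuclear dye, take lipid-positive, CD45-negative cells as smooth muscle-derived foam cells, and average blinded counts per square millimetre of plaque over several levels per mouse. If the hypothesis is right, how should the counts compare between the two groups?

I picture a smooth muscle cell in the left carotid wall. Tamoxifen may disturb its lipid supply for a while, but that happens in both groups and fades well before harvest. After ligation, the endothelium above it feels slow, oscillating flow and, on your hypothesis, releases DKK1. Over the following weeks, the cell moves into the intima, takes up retained lipoprotein and stores cholesteryl ester. It loses contractile markers and may gain CD68, but it generally stays CD45-negative. In a Cre-positive mouse, it meets the same lipoproteins with less DKK1 and should store less. At harvest, its droplets will survive fixation and freezing, provided the sections avoid alcohols and harsh detergent.

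My main question is which other cells could be counted as this one. Endothelial cells also lack CD45, can hold lipid and are the very cells carrying the deletion. A dying macrophage might lose its staining too. To produce the difference on their own, these would have to be a sizeable share of the count and change with genotype. However, the endothelium is a thin, recognisable lining, endothelial-derived cells deeper in the plaque are probably a minority, and intact macrophages retain CD45. Smooth muscle should supply most CD45-negative foam cells, while a positive stain such as alpha-actin would miss many of them. I would keep your definition, excluding the luminal layer and necrotic core and requiring droplets around an intact nucleus.

If the hypothesis is right, I expect fewer BODIPY-positive, CD45-negative cells per square millimetre of plaque in the Cre-positive mice than in their Cre-negative littermates. The reduction should be partial, since lipid uptake does not depend solely on endothelial DKK1. I would report plaque area and the lipid-positive fraction of CD45-negative cells alongside it, to distinguish less loading from fewer cells. Your design is reasonable as it stands.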